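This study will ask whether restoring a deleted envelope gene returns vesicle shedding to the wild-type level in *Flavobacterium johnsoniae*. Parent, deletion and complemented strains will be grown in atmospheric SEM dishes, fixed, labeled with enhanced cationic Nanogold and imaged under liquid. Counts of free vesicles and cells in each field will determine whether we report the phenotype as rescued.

**Eligible images.** Rescue will be judged only from dishes given the complete modified NCMIR counterstain after gold enhancement. Gold alone leaves free vesicles indistinct however sharp the cells are, so a strain that still sheds could appear rescued.

**Preparation.** Dishes will be washed in 0.15 M cacodylate containing 2 mM calcium chloride (pH 7.4). They will then receive 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). We will use a fume hood, otherwise keep to room temperature, rinse between treatments with double-distilled water, and image in glucose solution.

**Controls.** A vesicle-rich strain will be imaged with and without counterstain, alongside stained medium alone. Particles in that blank, or no vesicles under either stain, will prompt negative-stain TEM.

**Decision.** Vesicles per cell and per area will describe material near the window, not total release. We will report rescue only if the controls pass and counterstained counts differ in the deletion strain but return to parental levels with complementation.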